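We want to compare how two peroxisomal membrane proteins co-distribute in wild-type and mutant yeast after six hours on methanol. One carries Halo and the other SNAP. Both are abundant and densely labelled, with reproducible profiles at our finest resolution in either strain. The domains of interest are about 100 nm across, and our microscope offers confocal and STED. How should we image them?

Whenever groups are compared on a calculated score, I ask whether something incidental could favour one. Interaction predictors, for instance, can win on accuracy just by making more easy guesses that proteins bind themselves.

For correlation, the corresponding danger requires a poorly sampled channel. A scarce protein breaks into dots in STED, probably through chance detection, and its coefficient can sink without any relocation. Such a partner is better recorded as confocal GFP.

Your proteins are densely labelled and give reproducible profiles in both strains, so that condition is missing. Use STED for both, since confocal imaging would blur your domains. Register the channels, trace each membrane, sample both intensities along it, and compare the distributions of Pearson's r between strains.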